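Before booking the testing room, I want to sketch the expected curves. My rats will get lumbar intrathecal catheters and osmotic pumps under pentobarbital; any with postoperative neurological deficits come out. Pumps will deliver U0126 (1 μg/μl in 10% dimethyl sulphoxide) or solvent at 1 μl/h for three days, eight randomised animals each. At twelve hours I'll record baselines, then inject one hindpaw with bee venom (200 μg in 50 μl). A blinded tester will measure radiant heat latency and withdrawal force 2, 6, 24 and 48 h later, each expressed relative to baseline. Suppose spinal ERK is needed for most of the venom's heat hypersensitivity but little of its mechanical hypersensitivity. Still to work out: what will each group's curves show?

Dimethyl sulphoxide can affect nerve conduction, and U0126 could conceivably alter normal reflexes. However, only 0.1 μl of neat solvent enters the cerebrospinal fluid hourly, equally in both groups, and spinal ERK contributes mainly to sensitisation, with little role in normal withdrawal. Baselines taken during infusion would reveal any appreciable drug effect in the raw values. Residual pentobarbital should likewise be small by twelve hours and shared between groups.

The pump and tubing could instead limit delivery. U0126 is poorly water-soluble, so the solution should be checked for precipitate at 37 °C. With primed pumps and filled catheters, nominally 12 μg arrives before the venom, so modest losses are unlikely to erase the effect.

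The solvent group should therefore show sharp falls in both heat latency and withdrawal force in the injected paw, to very roughly half of baseline at 2 to 6 h, recovering partly or largely over 24 to 48 h. With U0126, heat latency should stay much nearer baseline, with a small residual dip, while withdrawal force should fall and recover almost as in controls. The heat curves will separate most at the early readings and then converge, and the mechanical curves will largely overlap.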